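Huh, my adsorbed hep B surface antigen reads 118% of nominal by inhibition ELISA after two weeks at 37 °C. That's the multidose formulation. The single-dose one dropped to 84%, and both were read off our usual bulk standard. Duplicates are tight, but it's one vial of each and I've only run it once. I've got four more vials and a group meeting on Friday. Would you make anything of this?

I wouldn't read it as a real gain or as better stability yet. Tight duplicates say little about vial sampling or variation between runs, and 118% could be ordinary scatter for an adsorbed antigen. The 84% is plausible heat loss, but also needs repeating.

If the gap holds, my first suspect is the preservative, assuming only the multidose contains one. Thimerosal in particular can follow the supernatant onto the coated plate, lowering the maximum signal and changing the slope. Anything that reduces antibody binding reads as extra antigen in an inhibition assay, and your bulk standard wouldn't correct for it. The preservative could also alter the antigen itself, or that lot may simply have started above nominal.

Before Friday, run one stressed and one refrigerated vial of each formulation, if your four allow it. Resuspend thoroughly just before sampling, since alum settles quickly, and make two independent dilution series per vial. Include multidose placebo with antibody alone, and standard spiked into that placebo. Keep the leftovers cold and repeat on a second day.

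Inhibition by placebo or high spike recovery points to interference, which calls for a matrix-matched standard. If those controls are clean but the refrigerated multidose also reads high, check its release value and protein content. Either way, read each stressed vial against the refrigerated control of the same formulation, diluted identically, provided that pair is parallel. Take the plateaus and slope from that control, since the bulk standard's may not fit.

Without a repeat, I'd present both numbers as preliminary, from one vial each.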